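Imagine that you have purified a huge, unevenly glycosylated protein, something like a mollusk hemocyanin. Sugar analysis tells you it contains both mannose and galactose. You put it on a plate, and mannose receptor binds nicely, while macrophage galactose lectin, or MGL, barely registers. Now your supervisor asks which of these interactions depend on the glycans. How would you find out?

The standard answer is to add periodate and call the product sugar-free, but periodate cannot attack every sugar. It needs two free hydroxyls on adjacent carbons. A galactose substituted at position 3 has no such pair, so it stays.

Think of clipping a hedge. You lose the outer leaves, and you can suddenly reach the branches. Mannose receptor depended on those leaves, so expect its signal to drop. MGL may have been shut out from the branches, so on a galactose-rich hemocyanin, expect its signal to go up. That picture is plausible but unproven, and another protein or dose could behave differently.

What should you run, then? Set up native protein, a mock treatment, a range of periodate concentrations, and a PNGase F digest. The enzyme removes only susceptible N-glycans, and will probably lower mannose receptor binding without shifting MGL.

When a signal rises, test it. Reduce the aldehydes, try an oxidized glycoprotein that shouldn't bind, and see whether EDTA and competing sugar block the gain. Your supposed negative control may be your best glycan ligand.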